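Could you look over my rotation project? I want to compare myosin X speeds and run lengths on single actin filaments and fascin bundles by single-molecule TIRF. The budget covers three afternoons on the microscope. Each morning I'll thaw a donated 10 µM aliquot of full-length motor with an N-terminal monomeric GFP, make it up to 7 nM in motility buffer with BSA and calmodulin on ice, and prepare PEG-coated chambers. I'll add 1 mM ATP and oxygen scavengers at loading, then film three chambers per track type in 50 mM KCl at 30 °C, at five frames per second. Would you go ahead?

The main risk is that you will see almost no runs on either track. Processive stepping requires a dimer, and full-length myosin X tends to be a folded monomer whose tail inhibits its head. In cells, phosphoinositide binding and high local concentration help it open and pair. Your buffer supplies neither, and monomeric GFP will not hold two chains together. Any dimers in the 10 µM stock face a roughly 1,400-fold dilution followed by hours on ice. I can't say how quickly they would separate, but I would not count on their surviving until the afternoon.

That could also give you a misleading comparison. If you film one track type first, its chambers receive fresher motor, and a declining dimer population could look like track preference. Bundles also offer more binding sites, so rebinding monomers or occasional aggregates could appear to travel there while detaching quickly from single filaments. How much of the motor actually has to be paired and active, and for how long? A single-molecule assay scores only the molecules that move, so a minority that escapes inhibition and stays paired for a few minutes could be enough. Weak affinity predicts mostly monomers once a 7 nM sample reaches equilibrium, but it does not say how soon that happens. Dimers from the stock may therefore last through a movie even if they cannot last through a morning. Their survival is uncertain, but trying costs far less than obtaining a new construct.

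I would go ahead with the full-length protein and your imaging settings, but drop the morning dilution. Keep the aliquot at 10 µM on ice, get each chamber ready, then dilute a little to 7 nM and load immediately. Alternate filaments and bundles, starting each movie after the same delay. In the first chamber, count sustained, directional runs in fresh fields over time to learn how long a dilution remains usable.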